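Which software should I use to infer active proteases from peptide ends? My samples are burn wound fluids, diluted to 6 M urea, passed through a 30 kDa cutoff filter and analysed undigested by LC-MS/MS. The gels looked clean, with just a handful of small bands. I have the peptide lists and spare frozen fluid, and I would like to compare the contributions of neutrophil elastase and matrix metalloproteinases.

Check your extraction before picking software. A handful of bands is typical of wound fluid filtered in plain urea, which recovers peptides poorly. Your lists inherit that loss, and each missing peptide removes cleavage evidence. A protease could look unimportant simply because its products were not recovered.

Take three 100 µL portions of one spare sample and add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, to each. Include 0.05% RapiGest in one and 0.1% TFA in another, both as final concentrations. Wait 30 minutes at room temperature, then spin through rinsed 30 kDa regenerated cellulose at 14,000 g for 30 minutes. Wash with 100 µL of buffer, pool, and repeat your gel and LC-MS/MS.

If an additive enriches the pattern, redo the samples in whichever buffer gives the most unique peptides. The evidence behind these additives is modest, which is why you keep the urea control.

Then map termini from replicated preparations onto their parent proteins and compare them with MEROPS specificities, treating matches as candidates.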